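Ring-labelled nicotinic acid is meant to reveal how much of the coenzyme NAD+ a mouse makes from a dose. With the usual pathway blocked, however, NAD+ can rise without acquiring label, probably because an enzyme exchanges the ring along the way. Counting labelled molecules misses a response that measuring the total reveals.

The general point is that a method with a built-in side condition detects only those cases that happen to meet it.

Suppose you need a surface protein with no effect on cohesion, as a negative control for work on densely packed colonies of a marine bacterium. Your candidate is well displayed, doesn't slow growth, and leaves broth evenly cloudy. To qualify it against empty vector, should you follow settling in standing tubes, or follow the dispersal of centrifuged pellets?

Settling carries a side condition too, and so can hide real activity.

| Part | Tracer | Standing tube |
|---|---|---|
| Wanted | NAD+ production | Cohesion |
| Also required | The ring is retained | Suspended cells form sinking clumps |
| Overlooked | Unlabelled product | Attachment needing close contact |
| False verdict | No response | Inert control |

The match is in logic only. Unlabelled NAD+ is already there to be measured, whereas close contact has to be created.

Choose dispersal, because a protein that alters neither settling nor biofilm staining may still make packed cells difficult to part.

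- Centrifuge 5 mL at OD600 0.5 for five minutes at 3,200 × g and 4 °C.
- Without decanting or vortexing, roll at 33 rpm at room temperature.
- Read OD600 from the top at 0, 30, 45, 60, 90 and 120 minutes, in at least three independent experiments.
- Compare areas under the curves. Accept the candidate only if the confidence interval for its difference from empty vector lies within a preset margin.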